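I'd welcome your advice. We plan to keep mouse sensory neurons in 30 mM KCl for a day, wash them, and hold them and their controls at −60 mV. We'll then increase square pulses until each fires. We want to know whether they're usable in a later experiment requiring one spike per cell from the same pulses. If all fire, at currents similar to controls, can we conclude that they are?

Lingering depolarization would be the usual worry, but you hold both groups at the same voltage.

Your test does resemble those in which a fraction of normal activity gives a full response. Tumour cell medium, for example, can excite vessel cells undiminished after a secreted factor is knocked down, probably because the response is saturated. Your neurons may likewise fire once despite reduced sodium current, probably because a sudden pulse gets ahead of inactivation.

For that to mislead you, though, your conclusion would have to extend to something harder, such as firing repeatedly or during slow depolarization. Your later experiment needs one spike from the very stimulus you are testing. Any lost reserve cannot change that answer.

Go ahead with square pulses alone. If the cells fire, call them usable, and use the measured currents to set your later stimulus.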